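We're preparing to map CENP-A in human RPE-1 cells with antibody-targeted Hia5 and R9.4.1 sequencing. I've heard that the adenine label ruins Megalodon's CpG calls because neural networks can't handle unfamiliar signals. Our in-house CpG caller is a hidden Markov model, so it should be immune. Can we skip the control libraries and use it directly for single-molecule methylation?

No. Added 6mA does spoil Megalodon's all-context calls on DNA labelled in vitro, but architecture is only one possible explanation. The weakness could be specific to that model, so being an HMM guarantees nothing.

Treat amplicons with M.SssI, Hia5, both or neither, then score your caller and nanopolish on identical reads. Yours passes if its accuracy is about the same with and without Hia5. Switch if it trails nanopolish only with the label. If you can't spare those libraries, use nanopolish or nanoHiMe, which both lose little.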